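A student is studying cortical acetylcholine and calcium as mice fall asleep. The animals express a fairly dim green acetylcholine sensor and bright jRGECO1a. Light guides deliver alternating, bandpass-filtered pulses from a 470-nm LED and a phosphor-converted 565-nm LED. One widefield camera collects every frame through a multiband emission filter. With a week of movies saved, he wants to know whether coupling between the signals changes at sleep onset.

**1. What must he establish before trusting the calcium movies?**

He must show that they exclude green fluorescence. Indicator spectra are misleading here, because his 565-nm source also emits around 425 nm, possibly outside its filter's blocking range. That light excites the green sensor, shrinking red ΔF/F and adding sensor and hemodynamic fluctuations that can resemble coupling. The magnitude is poorly known and varies by sensor.

He should compare each LED's entire spectrum with its filter's out-of-band transmission, then fit a 450-nm longpass in the 565-nm excitation path. If a green-only specimen loses more brightness than normal filter transmission predicts, the affected movies must be reacquired. This step matters most, because everything below assumes clean red frames. Lasers, verified violet blocking or red-only detection would make the filter unnecessary.

**2. How does he measure the mixing that remains?**

He images purified green protein, purified red protein and buffer at several powers and exposures. He defines E = power × exposure and R = E(off-peak)/E(on-peak). For each protein and R, the slope of blank-subtracted off-peak against on-peak fluorescence is C, which he reads at his own settings. Green into red should now be slight, whereas red into green may reach several percent because blue light excites jRGECO1a directly. His dim green sensor makes that important.

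**3. How should he correct and check the data?**

Before computing ΔF/F, he calculates F470(corrected) = F470 − C(red) × F565. This adds noise and ignores hemoglobin absorption, so he skips it if contamination proves small. He then inspects cross-correlations for several values of C. A negative dip at zero lag suggests oversubtraction, and zero correlation is not the goal, since the signals covary biologically. A ligand-insensitive green sensor helps resolve doubtful findings. Photoswitching of jRGECO1a is a lesser worry unless the blue light is unusually intense.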